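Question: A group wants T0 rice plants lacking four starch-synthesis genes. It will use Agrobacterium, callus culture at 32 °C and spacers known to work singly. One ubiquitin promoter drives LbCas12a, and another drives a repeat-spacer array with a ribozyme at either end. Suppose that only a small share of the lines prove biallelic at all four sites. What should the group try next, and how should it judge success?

Model answer: The components have been validated separately, but their arrangement has been taken on trust. Good components can perform poorly in a particular combination, so replacing them one by one may leave the real limitation untouched.

Here the spacers work, the promoters are strong and the culture is warm. The untested choice is the compact array, justified by Cas12a's ability to process it. This architecture can edit poorly in stable rice, although no cause has been established. Blaming the spacers could waste another round of tissue culture.

The group should enclose every crRNA between hammerhead and HDV ribozymes and place the units in tandem under the existing dedicated Pol II promoter. Both features matter. Together they can give almost complete biallelic editing, whereas a transcript shared with the nuclease yields only about half of lines with any edit at all four sites, even with individual ribozymes.

Since results differ from lab to lab, the improvement must be tested. Old and new constructs should carry identical spacers, with at least 30 independent lines each, because three-line pilots reveal only gross failures. Each site should be classified by amplicon sequencing, and the designs ranked by the fraction of lines biallelic at every site.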